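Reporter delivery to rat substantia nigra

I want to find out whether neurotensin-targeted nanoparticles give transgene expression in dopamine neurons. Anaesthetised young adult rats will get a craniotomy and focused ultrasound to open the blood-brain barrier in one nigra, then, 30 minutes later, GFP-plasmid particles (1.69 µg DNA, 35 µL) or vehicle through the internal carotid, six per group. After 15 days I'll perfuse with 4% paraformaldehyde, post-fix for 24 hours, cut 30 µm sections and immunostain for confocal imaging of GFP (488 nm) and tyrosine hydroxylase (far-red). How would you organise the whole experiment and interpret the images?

The evidence you need is GFP inside tyrosine hydroxylase (TH)-positive cell bodies in rats given particles, above anything seen with vehicle. Fixed brain does fluoresce green, so could that mimic expression? It would have to be stronger in the particle group. Young adult rats have little lipofuscin, a 24-hour post-fix generally gives modest, diffuse background, and both groups share the surgery, ultrasound and fixation. Your vehicle sections therefore measure that background, and it cannot reasonably explain GFP-filled neurons found only after particle delivery.

Randomise the rats and mix the groups across surgery days. Keep ultrasound settings and infusion rate constant, and inject the carotid on the sonicated side. At day 15, perfuse and post-fix all brains identically, mark the treated hemisphere, and collect an evenly spaced series through the nigra, such as every sixth section. Stain both groups together, using GFP and TH antibodies from different host species.

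Code the slides and image both nigras with sequential 488 nm and far-red acquisition at fixed settings. Collect z-stacks so that you can distinguish signal within a neuron from signal above or below it. Set one GFP threshold from the vehicle tissue and have a blinded observer apply it throughout. For each rat, calculate the percentage of TH-positive neurons containing GFP, which measures efficiency, and the percentage of GFP-positive cells containing TH, which measures selectivity. Compare groups with the animal as the unit, giving six values each. The opposite nigra shows how localised delivery was.

If GFP fills TH-positive cell bodies and processes in the treated nigra across the particle group, while vehicle rats show only background, conclude that the nanoparticles give transgene expression in dopamine neurons. If the groups look alike, there was no detectable expression at this dose on day 15.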